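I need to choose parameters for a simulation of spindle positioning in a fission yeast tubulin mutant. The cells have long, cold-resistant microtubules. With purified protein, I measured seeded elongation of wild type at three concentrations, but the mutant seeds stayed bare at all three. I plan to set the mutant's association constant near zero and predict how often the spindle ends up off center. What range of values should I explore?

A near-zero constant could reverse your prediction, because this mutant may assemble so readily that it polymerizes away from seeds. Before simulating, titrate it alone to well below the wild-type range. Where it grows, fit rate against concentration as v = kC − b. Multiply your wild-type constant by the mutant-to-wild-type slope ratio, even if the ranges do not overlap. If no concentration works, compare a 1:1 blend with wild type at matched totals whose wild-type half cannot grow alone. That can show the mutant contributes, but it cannot supply the pure mutant's constant.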